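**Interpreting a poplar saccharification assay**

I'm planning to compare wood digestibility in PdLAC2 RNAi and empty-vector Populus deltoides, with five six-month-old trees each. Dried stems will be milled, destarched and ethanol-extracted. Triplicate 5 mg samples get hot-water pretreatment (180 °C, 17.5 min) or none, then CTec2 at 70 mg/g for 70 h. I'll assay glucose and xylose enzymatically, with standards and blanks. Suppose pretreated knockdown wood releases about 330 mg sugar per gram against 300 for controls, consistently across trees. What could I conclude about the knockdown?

If the conclusion that knockdown wood is more digestible proved wrong despite good standards and blanks, the likeliest place for the error would be the weighing step. Equal masses of wood need not contain equal amounts of carbohydrate, and nothing in the sugar assay reveals how much was available. Destarching and ethanol extraction remove starch and soluble sugars, but leave differences in wall composition.

The size required can be estimated. Poplar glucan and xylan represent roughly 650 mg of potential sugar per gram, so controls releasing 300 mg are about 46% converted. To release 330 mg at the same conversion, the knockdown would need about 715 mg per gram. If that came from lignin loss, lignin would have to fall from roughly 23% to about 15%. This is a large change for silencing one member of a redundant laccase family. A more plausible shift of zero to two percentage points would add only about 0 to 8 mg of the observed 30 mg.

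Tension wood offers another route, because it is rich in readily digested cellulose and could produce a gain of this size. However, it would have to be consistently more abundant in the knockdown trees. That is unlikely in upright trees grown together and sampled at the same stem position, unless the knockdown itself makes them lean or bend.

The supported conclusion is that knockdown wood yields about 10% more glucose plus xylose per gram under this pretreatment and digestion, most likely because it is modestly less recalcitrant. Measuring glucan and xylan by acid hydrolysis would express that as percentage conversion and should leave most of the advantage intact. The untreated samples will show whether the benefit depends on pretreatment. The result does not identify which wall property changed, and attributing it specifically to PdLAC2 assumes confirmed silencing and agreement between independent transformants.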